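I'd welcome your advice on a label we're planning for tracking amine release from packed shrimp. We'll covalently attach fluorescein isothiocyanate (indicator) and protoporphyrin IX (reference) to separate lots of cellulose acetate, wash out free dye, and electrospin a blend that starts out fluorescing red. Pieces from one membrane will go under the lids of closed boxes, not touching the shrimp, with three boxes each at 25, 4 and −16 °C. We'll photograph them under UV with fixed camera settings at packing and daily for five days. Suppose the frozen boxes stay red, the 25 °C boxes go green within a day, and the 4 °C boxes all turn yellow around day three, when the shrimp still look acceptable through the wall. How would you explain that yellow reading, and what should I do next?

Volatile amines deprotonate fluorescein and brighten its green emission, while the porphyrin stays red, so yellow represents a partial response. Could moisture alone do that? A closed box of shrimp becomes humid within hours, and such thin fibres take up water quickly, so a humidity effect should already show in the first day's photograph. Water also supplies no base, and the bound dyes cannot readily leach away. A change delayed until day three at 4 °C, fast at 25 °C and absent when frozen fits the timing of microbial amine production. Acceptable appearance is no contradiction, because amines build up before shrimp look spoiled through a wall.

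The yellow most likely marks early spoilage, which is what you want the label to detect. Next, measure total volatile basic nitrogen and viable counts in parallel boxes each day, and plot them against the green-to-red ratio from your photographs. That will tell you where yellow sits relative to the acceptance limit.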